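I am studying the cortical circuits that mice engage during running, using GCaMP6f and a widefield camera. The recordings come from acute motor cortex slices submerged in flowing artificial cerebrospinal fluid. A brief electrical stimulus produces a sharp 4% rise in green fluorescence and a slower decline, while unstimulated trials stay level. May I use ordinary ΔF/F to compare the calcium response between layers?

Yes, you may. A quick brightening and slow fade become suspect when a running animal is imaged through cleared skull, where changing blood absorption can create them without any calcium indicator and may survive 405 nm correction. That situation calls for matched GFP mice. Your slices have no circulation, so that cause is absent and you need no such cohort. Subtract background, take F0 as the prestimulus mean, and calculate (F − F0)/F0 for each layer. Average the trials within slices, then compare peak responses with the animal as your replicate.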